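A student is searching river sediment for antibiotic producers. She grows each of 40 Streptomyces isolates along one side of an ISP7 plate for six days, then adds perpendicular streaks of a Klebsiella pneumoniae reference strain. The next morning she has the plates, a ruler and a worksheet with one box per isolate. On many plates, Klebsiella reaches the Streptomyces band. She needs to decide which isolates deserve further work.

Question 1. The usual score is the clear gap beside the producer, but it overlooks inhibition farther out. Why does that matter here?

Answer. Klebsiella can grow beside an active Streptomyces on ISP7 while failing at a distance. A useful isolate could thus score zero. The cause is untested, and the frequency in other systems is unknown.

Question 2. What should she record?

Answer. She should map normal, impaired and absent growth along each whole streak against replicate producer-free controls of the same medium and age. Thinning counts when it exceeds control variation. She subtracts each affected stretch's starting distance from its ending distance, then totals partial and complete inhibition separately. An isolate is inactive in this test only if nothing differs from the controls.

Question 3. How can she distinguish distant inhibition from running out of inoculum?

Answer. She should repeat with a fresh 0.5 McFarland suspension, swabbed evenly, and require uniform control growth. When she reverses the stroke, depletion changes ends, whereas inhibition should remain at a similar distance. The isolate stays a candidate meanwhile.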